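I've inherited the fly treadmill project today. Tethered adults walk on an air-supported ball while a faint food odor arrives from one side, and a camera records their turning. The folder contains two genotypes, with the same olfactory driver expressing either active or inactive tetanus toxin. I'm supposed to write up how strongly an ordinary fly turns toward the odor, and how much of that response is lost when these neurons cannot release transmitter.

Every trace here comes from a fly whose neurons make a foreign protein. Even the inactive toxin can blunt behavior, leaving a response between normal and silenced, so those flies may understate ordinary turning. Whether that happens on this rig needs checking.

I'll run background-matched flies carrying the toxin transgene and the driver's empty landing site beside both genotypes. Their mean will define normal turning. Inactive minus active will estimate the effect of blocking release, assuming comparable expression. Meanwhile, my draft will say that normal turning is unmeasured and may be higher.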